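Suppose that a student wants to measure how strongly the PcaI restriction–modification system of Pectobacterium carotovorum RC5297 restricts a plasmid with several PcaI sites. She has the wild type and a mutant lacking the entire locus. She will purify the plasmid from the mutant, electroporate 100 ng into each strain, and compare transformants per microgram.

**1. When does a whole-locus mutant understate restriction?**

Losing the PcaI methyltransferase releases PcaII, a methylation-dependent endonuclease. Plasmid bearing methylation that PcaII targets then meets a new barrier in the mutant.

**2. Does that affect this student's plasmid?**

No. It comes from the mutant itself, which takes up its own plasmid well. It also lacks PcaI methylation, so the wild type can restrict it.

**3. What should she calculate?**

She should divide the mutant's transformants per microgram by the wild type's, as planned, and report that as fold restriction.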